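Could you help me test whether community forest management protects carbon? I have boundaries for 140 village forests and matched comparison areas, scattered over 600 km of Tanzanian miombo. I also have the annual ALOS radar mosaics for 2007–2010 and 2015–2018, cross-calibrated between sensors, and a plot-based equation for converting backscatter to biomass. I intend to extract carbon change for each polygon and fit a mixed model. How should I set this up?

Fix the response variable first. Mosaics join satellite paths from different dates, so wet acquisitions create stripes that could masquerade as management effects. Soil moisture covariates may miss them, probably partly because the provider has already adjusted the paths.

Calculate annual percentage backscatter change for all 16 early–late year pairs. Within windows several paths wide, flag path combinations whose change is outlying among all pairs, and mask those flagged in most of their windows. Average each period, weighting years by their surviving pairs at each pixel. Derive carbon change from these composites, check that path edges have faded, then fit your model.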